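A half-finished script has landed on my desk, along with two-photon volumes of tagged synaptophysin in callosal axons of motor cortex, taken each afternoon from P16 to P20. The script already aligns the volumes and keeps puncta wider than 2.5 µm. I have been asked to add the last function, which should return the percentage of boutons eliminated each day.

That size filter does not guarantee stationary objects. In pups, even wide puncta can wander, split or merge in minutes, so an empty position tomorrow need not mean elimination. My function would overstate losses, probably most at P16, though by how much is unknown.

I will have it count all puncta of 0.5–5 µm, compute D = count/volume, and return net change as 100 × (D₂ − D₁)/D₁. Linking individual spots must wait until we record a volume every 30 seconds for up to 30 minutes, which will also reveal how mobile our large puncta are.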